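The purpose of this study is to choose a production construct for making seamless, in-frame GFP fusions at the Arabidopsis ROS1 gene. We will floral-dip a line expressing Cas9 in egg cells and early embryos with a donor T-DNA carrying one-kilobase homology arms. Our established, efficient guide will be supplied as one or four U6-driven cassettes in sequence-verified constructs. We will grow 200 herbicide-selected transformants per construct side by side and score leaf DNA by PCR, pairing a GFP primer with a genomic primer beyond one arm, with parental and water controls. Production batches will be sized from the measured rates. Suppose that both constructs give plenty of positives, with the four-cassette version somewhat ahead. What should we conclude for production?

A positive band tells us that some DNA in a leaf joins GFP to the ROS1 flank on one side. Production needs a heritable allele that is correct on both sides at the native locus, so we have to ask how reliably the first implies the second.

Randomly integrated donor should not ordinarily amplify, because the genomic primer lies outside the arm, and the parental and water controls cover mispriming and general contamination. Sampling noise matters somewhat. With 200 plants each and rates around 10 percent, for example, the difference has a standard error of three percentage points, so a modest lead could be chance. Leaf events might also be somatic, although expressing Cas9 in eggs and early embryos makes inheritance more likely.

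The untested junction is the more serious gap. The two ends of a break can be repaired differently, and plants strongly favor end joining. One end can copy the donor faithfully while the other is joined with a deletion, a duplication or extra T-DNA. The donor can also copy flanking sequence from ROS1 and then integrate elsewhere. Both outcomes can give exactly our expected band without a seamless fusion allele.

Nor can we assume that this error cancels between constructs. Extra guide cassettes may increase cutting, but they do nothing to ensure homologous repair at both ends. If repair is limiting with this already efficient guide, the additional positives could be mostly imperfect events. Four cassettes could then score higher while yielding no more usable plants, or even fewer, though results on the effect of extra cassettes differ between labs.

We should therefore neither choose the four-cassette construct nor size batches from these rates. Overestimating the yield is a substantial risk, while a reversed ranking is possible but less certain. We should first retest the positives with primers outside both arms and sequence the whole insertion allele, then confirm transmission to progeny. The number of precise, heritable fusions per transformant should decide both the construct and the batch size.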